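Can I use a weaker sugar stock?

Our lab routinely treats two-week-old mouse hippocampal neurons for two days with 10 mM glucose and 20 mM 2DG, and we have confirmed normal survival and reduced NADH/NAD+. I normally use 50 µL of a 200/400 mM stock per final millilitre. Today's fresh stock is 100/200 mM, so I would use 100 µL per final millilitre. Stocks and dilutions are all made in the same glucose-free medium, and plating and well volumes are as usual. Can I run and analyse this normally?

Best answer: Most people would double the stock volume, check the arithmetic and carry on, and that is correct here. Final concentration equals stock concentration multiplied by the volume added, divided by the final volume. Your old stock was diluted twentyfold and your new one is diluted tenfold, so both deliver 10 mM glucose and 20 mM 2DG.

Halving both sugars becomes a concern when it happens in the medium bathing the neurons. Over a couple of days, lower glucose can then mean more death despite an identical ratio and less inhibitor. Had you kept adding 50 µL, the cells would have received 5/10 mM and survival would have needed checking afresh. Your larger addition gives them the very condition you have already validated, so no new titration is called for.

Combine 100 µL of stock with 900 µL of glucose-free medium. Run your normal control of 10 mM glucose plus 20 mM mannitol, express propidium iodide-positive nuclei as a share of Hoechst-positive nuclei, and compare treatment with control across independent preparations.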